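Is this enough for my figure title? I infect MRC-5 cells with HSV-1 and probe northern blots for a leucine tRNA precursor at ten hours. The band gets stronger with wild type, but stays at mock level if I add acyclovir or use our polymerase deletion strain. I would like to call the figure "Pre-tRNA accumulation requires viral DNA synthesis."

Not yet. Both blocks also sharply reduce total viral RNA, which might be what your band responds to. Add an ICP4-deficient strain, which transcribes abundantly without replicating, and verify by qPCR that its genomes do not increase. If the band still rises, replication is not strictly required. Also spike equal amounts of RNA from every condition before ribosomal depletion, sequence, and compare viral reads per million spike-in reads. Negative results remain confounded unless a nonreplicating infection reaches the viral RNA level of an inducing one. Tracking RNA amount would not itself prove causation.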